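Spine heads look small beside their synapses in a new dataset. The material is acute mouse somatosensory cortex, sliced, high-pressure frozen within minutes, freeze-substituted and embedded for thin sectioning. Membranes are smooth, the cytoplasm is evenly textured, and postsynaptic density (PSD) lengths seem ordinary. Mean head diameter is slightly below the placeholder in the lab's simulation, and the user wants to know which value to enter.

Use the measured diameter once the ordinary checks are done. Small heads with normal PSDs can be a processing artifact when slices have been immersed in aldehydes and conventionally dehydrated. For such material, the starting corrections are ×1.22 for head diameter, ×1.81 for head volume and none for PSDs, although laboratories disagree and the factors need testing against frozen tissue.

These samples were themselves high-pressure frozen and freeze-substituted. They already represent the condition that those corrections aim to recover, and applying them would overstate head volume by about 80%.

Confirm the pixel size against a calibration grating. Make sure that profiles were sampled at random and that each has a PSD, faces a bouton containing vesicles and lacks mitochondria. Remember that a thin section often misses the widest part of a head, so follow spines through serial sections if the simulation needs full diameters.

Then replace the placeholder and enter both head and PSD sizes without rescaling. Describe them as slice measurements, since slicing itself can cause swelling.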